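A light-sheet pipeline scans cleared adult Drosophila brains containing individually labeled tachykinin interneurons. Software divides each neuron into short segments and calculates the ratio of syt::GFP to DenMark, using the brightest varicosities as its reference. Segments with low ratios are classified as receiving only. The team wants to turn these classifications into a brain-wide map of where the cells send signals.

Write a segment's background-subtracted syt::GFP signal as S = aD + bC, where D and C count dense-core and clear vesicles, and a and b give brightness per vesicle. Peptide-rich varicosities can shine through aD even when b is nearly zero. Low S therefore cannot establish low C, whatever the microscope.

Two further measurements are needed. Stain peptide to locate D, and image nsyb::GFP to help reveal C. Classify DenMark segments with nsyb::GFP puncta but no peptide as provisionally mixed. Confirm them by serial immunogold electron microscopy, since these reporter preferences are inferred from one cell class.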